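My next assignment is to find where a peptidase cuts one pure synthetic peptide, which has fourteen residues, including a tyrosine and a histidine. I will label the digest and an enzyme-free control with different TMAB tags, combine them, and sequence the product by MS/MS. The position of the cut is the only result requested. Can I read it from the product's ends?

Tyr and His, like Cys, would concern me if I were inferring cleavage from TMAB intensity losses, since peptides containing them can vary between channels independently of the enzyme. Here my evidence is a shorter sequence, and side-chain modifications during labeling do not shorten the backbone. I have no reason to exclude this peptide. I'll allow for the tag and possible iodination when assigning fragments, confirm that the product belongs to the enzyme-treated sample, align it with the parent, and report the bond at its new terminus as the cleavage site.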